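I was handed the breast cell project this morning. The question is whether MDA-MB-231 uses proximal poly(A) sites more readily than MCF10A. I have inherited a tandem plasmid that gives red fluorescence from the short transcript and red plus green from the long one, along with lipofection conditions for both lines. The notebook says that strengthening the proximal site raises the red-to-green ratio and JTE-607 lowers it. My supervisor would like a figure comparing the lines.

Those checks tempt me to transfect on Monday and be done by Friday. But they only show that the reporter responds within a line. A transient reporter can pass both and still make different lines look alike, so I couldn't interpret a small gap. Nor can I assume that using less DNA would help.

What I need is the reporter in the genome. I'll move it into a doxycycline-inducible piggyBac vector with rtTA and a selectable marker, and do likewise for a control missing the proximal site. Each goes in with transposase, in three independent pools per line. I'll allow about two weeks of selection, and proceed once an unselected culture given no transposase stops lighting up with doxycycline.

Then I'll induce everything together and run flow at about 48 hours. My score per pool is median log2(RFP/GFP) in red cells minus the same line's control, with higher meaning more proximal.

Integration has been tested in few lines, so I'll also check the direction by RT-qPCR on several endogenous genes, including some with intronic sites.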